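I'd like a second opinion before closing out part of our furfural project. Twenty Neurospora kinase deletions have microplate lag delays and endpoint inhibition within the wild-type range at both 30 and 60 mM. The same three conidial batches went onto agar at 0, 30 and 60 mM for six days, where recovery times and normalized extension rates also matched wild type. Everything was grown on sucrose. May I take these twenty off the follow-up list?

The customary move is to drop whatever looks like wild type in the plate reader, and its weakness is that some furfural-sensitive deletions reveal themselves only on agar. That risk applies when liquid readings are the sole evidence. Your twenty have already had six days on agar, including a strong dose, which allows time for recovery and sustained hyphal extension. Go ahead and remove them.

For the record, enter four values per strain and dose: liquid lag delay, endpoint inhibition, recovery time on agar, and relative extension. The last is the mutant's treated/untreated rate ratio divided by the corresponding wild-type ratio, and yours should sit near one. Put the spread of the wild-type replicates beside each column so that the cutoff is visible.

Then mark the strains as showing no detectable furfural sensitivity on sucrose at the tested doses. Naming the medium matters because tolerance can change with carbon source. No further screening is needed for this decision, and you can spend the time on your remaining candidates.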